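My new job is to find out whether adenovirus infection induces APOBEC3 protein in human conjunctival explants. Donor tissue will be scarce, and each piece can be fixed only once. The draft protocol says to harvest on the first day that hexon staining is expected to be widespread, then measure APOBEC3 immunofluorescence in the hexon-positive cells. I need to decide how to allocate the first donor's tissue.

The draft lets hexon decide both when I look and which cells I count. That would go badly with BK polyomavirus in ureter organ cultures. There, viral proteins are widespread at day 14 with next to no APOBEC3. By day 21 APOBEC3 is widespread around cells being extruded, and most cells that have it lack viral antigen. For that system I would fix at about three weeks and count the neighbours.

I can't borrow that date for adenovirus in conjunctiva, and the pattern itself may differ. The BK delay might reflect interferon reaching nearby cells only after damage begins, but whether or not that is right, hexon alone won't tell me when APOBEC3 appears. I need a time course that runs into visible damage.

First, I'll divide one donor's tissue into infected and mock pairs. I'll fix one pair when hexon should first be widespread, another as damage begins, and another when infected cells are clearly breaking down or detaching. A spare pair will stay in culture in case things move slowly.

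Next, I'll co-label hexon and APOBEC3 in a single staining run. An APOBEC3-positive control goes in too, so that I can tell a failed stain from a quiet tissue.

Then I'll score hexon-positive cells, their hexon-negative neighbours and distant epithelium separately, each against mock of the same age. If I see viral protein with neither damage nor APOBEC3, I'll give the spare pair longer. I won't write down "no induction" without inspecting the cells around damaged foci.

If there is a response, the main harvest will be on the day when it most clearly exceeds mock while enough infected epithelium remains to score. The first donor's tissue goes to the time course.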